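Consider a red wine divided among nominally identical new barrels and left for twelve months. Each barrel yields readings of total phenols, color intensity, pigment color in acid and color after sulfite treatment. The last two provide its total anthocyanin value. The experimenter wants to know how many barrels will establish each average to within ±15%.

Size the trial on the anthocyanins' own coefficient of variation (CV), and pilot a second assay before committing to dozens of barrels.

To see why, write the estimate as proportional to P − R, total pigment color minus scaled resistant color. If R is a fraction f of P, the remainder is P(1 − f). A 1% change in P alone then shifts the estimate by 1/(1 − f) percent, doubling at f = 0.5 and quintupling at f = 0.8. Polymerization raises f, so anthocyanins can have a CV of 30–50% while phenols and color remain around 3%.

Averaging n independent barrels gives a 95% half-width of d = t × CV/√n, with n − 1 degrees of freedom. Hence n = (t × CV/d)². At d = 15, that CV range demands roughly twenty to fifty barrels.

HPLC and pH-differential CVs can be 3–10%, requiring five or fewer. Evidence for this is slight, and the algebra does not establish the gap's cause, so compare assays on identical barrel samples.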